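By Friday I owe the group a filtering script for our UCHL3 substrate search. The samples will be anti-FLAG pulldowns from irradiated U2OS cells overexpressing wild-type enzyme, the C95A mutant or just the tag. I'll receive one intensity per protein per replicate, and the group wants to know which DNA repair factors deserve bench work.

A quick script requiring C95A to beat wild type would wrongly reject Ku80. UCHL3 removes ubiquitin from Ku80 in vitro, but of these two overexpressed baits, only wild type detectably pulls it down from U2OS cells. I can't treat absence from the mutant as grounds for rejection.

I'll test each bait against the tag, using twofold enrichment at a 5% false discovery rate, and merge the two hit lists. Catalysis will get its own assay at the bench. Repair factors that bind only wild type stay in.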